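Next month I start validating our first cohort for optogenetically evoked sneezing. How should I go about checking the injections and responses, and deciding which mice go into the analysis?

Decide inclusion from histology and recording quality, using rules written before you test. Keep correctly targeted mice that don't sneeze, because dropping them inflates the effect.

I'd pilot two or three mice, fix the settings, and then run the cohort in this order.

- Allow three to four weeks for AAV expression, or about six for terminal stimulation.
- Record reference sneezes in each mouse using a nasal irritant such as capsaicin, ideally on a separate day. Whole-body plethysmography with synchronized audio and video suits awake mice. Airflow with abdominal EMG gives finer timing under anesthesia, although anesthesia can suppress sneezing.
- Measure light output before each session. For ChR2, start with 10 ms pulses at 20 Hz for 0.5 to 2 s, testing about 1, 5 and 10 mW. Give ten trials per setting, a minute apart, interleaved with shams, and treat fluorophore-only controls identically.
- Score responses blind against the reference sneezes, looking for an inspiration followed by an explosive expiration. Give sniffs, apneas and other expiratory efforts their own categories. A single burst that stretches with the light suggests direct motor drive.
- Perfuse, cut 40 µm serial sections, and map expression and fiber tips onto an atlas. Count labeled cells inside and outside the target, since a few cells may be insufficient to trigger the full pattern. Fixing the head overnight with the fiber in place makes the track easier to find.

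Reasonable inclusion criteria are expression centered on the target, a fiber tip within about 0.5 mm above it, usable recordings and an intact irritant response. Have someone blind to the laser results apply them. Set any minimum cell count from the pilot, or, if that is too uncertain, keep all targeted mice and plot sneeze probability against count.

Report every exclusion and use the mouse as your statistical unit. Show the missed injections separately, as they make useful anatomical controls.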